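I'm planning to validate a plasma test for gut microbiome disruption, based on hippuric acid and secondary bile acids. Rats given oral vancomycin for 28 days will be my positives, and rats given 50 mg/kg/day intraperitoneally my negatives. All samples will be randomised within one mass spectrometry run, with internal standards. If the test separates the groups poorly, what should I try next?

Most people would suspect batch effects, but a single randomised run with internal standards makes those an unlikely explanation.

Look instead at how you defined "negative". Those animals receive an active intervention that is merely assumed to miss the target. When such a reference carries part of the real effect, even a good measurement struggles to distinguish it. Immunologists see this with cells in gel droplets: a supposedly gradient-free control can still draw cells outward, possibly because the gel binds attractant, so directed migration is underrated.

Your negatives may likewise be weak positives. In rats, that intraperitoneal regimen lowers both secondary bile acids and hippuric acid, despite vancomycin's mainly renal clearance. Biliary delivery to the gut is a possible but unconfirmed explanation. You might discard a test for correctly detecting disruption.

Before changing the panel, use vehicle-treated rats for each route as negatives and reclassify the injected animals as unknowns. Sample on days 7, 14 and 28, and measure faecal drug and community composition, remembering that metabolites can shift with little compositional change. Don't rely on hippuric acid alone, since it falls across antibiotics and routes, and check kidney injury markers. Then add taurine-conjugated primary bile acids. Their rise tracks expected gut exposure more selectively, although intraperitoneal vancomycin gives no clear rise, so a flat result cannot restore those rats to your negative set.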